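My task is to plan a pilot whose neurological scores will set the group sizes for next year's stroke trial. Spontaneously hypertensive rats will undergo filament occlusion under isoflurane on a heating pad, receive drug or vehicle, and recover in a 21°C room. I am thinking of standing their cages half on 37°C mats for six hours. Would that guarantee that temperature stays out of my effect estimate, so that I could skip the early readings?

No, it would not, although I do want the mats. Without them, rats kept warm for surgery can cool by 2–3°C within about an hour of waking at this room temperature, even on vehicle. That is known in males of this strain without stroke. Whether stroke changes it is unsettled, so I won't rely on fever to cancel it. Cooling protects the brain, and I could end up sizing the trial around a distorted effect.

The mats keep rats warmer, but I can't assume that means normal with this drug and occlusion. Some occlusions also produce fever. A first check at two hours could miss the lowest point.

So I'll use one half-warmed cage per rat for six hours and note the air temperature beside it. I'll first measure core temperature in four to six rats, including stroke animals, at waking and at 20, 45, 60, 90 and 120 minutes. Anything below about 36°C means adjusting the warming and repeating. Anything above about 38.5°C means reducing heat and looking for fever. I'll record from waking in the pilot too, and calculate group sizes only if both arms stay near normal.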